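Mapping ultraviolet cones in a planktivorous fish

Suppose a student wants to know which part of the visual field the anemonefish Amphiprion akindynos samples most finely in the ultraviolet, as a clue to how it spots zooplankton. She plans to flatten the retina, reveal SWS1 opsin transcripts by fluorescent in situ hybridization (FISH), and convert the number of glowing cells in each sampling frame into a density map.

This task is best divided between two preparations. FISH establishes which cones express the opsin, and in this species SWS1 is present in all single cones. Their density should then be measured in retinas that have been fixed without hybridization.

Mount these retinas with the photoreceptors uppermost and their orientation marked. At evenly spaced sites, count the single cones, which are readily recognized among the double cones of the regular mosaic. Divide each count by the frame area, draw the contours, and repeat in several animals.

The extra tissue is worthwhile because morphological counts give higher densities and more consistent maps. An individual FISH retina may roughly agree, but the general tendency is to fall short, and an under-labelled region could displace the apparent peak. How large the deficit is and what produces it remain to be determined, as the evidence goes no further than qualitative differences between maps. To infer the direction of finest ultraviolet sampling, use the single cone peak in the unhybridized retinas.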